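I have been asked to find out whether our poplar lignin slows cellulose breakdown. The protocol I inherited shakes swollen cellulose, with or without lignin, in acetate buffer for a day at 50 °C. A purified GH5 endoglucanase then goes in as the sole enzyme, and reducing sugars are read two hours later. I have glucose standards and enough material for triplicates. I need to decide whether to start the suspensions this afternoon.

That warm day would worry me if lignin were the only electron donor for a lytic polysaccharide monooxygenase. Such a hold can cut oxidized sugar yield even with nothing removed, so I would add fresh lignin, cellulose and enzyme together. Findings vary between labs, so I would also check held against fresh tubes.

But my enzyme is a hydrolase. It cleaves cellulose with water and needs no electrons from lignin. I will start the suspensions today as written, include matching enzyme-free blanks, and compare sugar release with and without lignin tomorrow.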